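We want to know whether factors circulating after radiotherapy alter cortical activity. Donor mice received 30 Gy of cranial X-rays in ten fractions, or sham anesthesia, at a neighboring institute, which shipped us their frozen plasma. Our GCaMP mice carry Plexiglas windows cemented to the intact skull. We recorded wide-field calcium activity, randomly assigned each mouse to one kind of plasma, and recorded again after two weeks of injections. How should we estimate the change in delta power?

Recorded power is approximately neural power times an optical factor, so each mouse's change is

D = log(P_after/P_before) = neural change + optical change.

When X-rays pass through an implanted Plexiglas and cement window, they can degrade it, giving treated mice an optical term that shams lack. That calls for irradiating before implanting and comparing separate cohorts.

Here only the donors were irradiated. Ordinary window aging should be alike in both recipient groups and cancels on subtraction. Keep the baselines, calculate mean D(irradiated plasma) − mean D(sham plasma), and report a confidence interval across mice.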